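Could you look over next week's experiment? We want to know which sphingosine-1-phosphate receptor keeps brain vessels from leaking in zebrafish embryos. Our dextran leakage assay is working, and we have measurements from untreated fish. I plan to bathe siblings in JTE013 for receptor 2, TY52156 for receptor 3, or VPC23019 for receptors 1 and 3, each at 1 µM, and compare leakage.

An antagonist's mammalian selectivity may not hold in zebrafish embryos. Limited evidence suggests that TY52156 (100 µM) selects S1pr1, VPC23019 (50 µM) inhibits S1pr1, S1pr2, S1pr3a and S1pr5a, and JTE013 (50 µM) leaves S1pr2 overexpression uncorrected. Your comparison could therefore implicate the wrong receptor, and 1 µM may do nothing.

Before measuring leakage, follow this plan:

1. Overexpress those four receptors individually by injecting mRNA at the one-cell stage.
2. Bathe each group in vehicle or each drug, at the concentrations above, from 5.5 to 24 hours post fertilization.
3. Compare the fractions with defects, and carry forward treatments that rescue just one receptor's phenotype.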